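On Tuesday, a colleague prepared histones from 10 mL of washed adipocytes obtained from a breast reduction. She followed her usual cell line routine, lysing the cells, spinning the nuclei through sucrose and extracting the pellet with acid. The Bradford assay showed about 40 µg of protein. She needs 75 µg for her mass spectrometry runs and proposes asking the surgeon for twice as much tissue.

She should change the preparation before requesting more tissue. Purifying adipocyte nuclei can sacrifice most of the histone, and omitting that step may double or triple her yield. It buys little purity anyway, since cytoplasm is scant and acid precipitates most nonbasic proteins.

Next time, she should homogenize intact cells in 0.33 M sulfuric acid, spin gently and only then remove the oil. Everything underneath, pellet included, gets two hours of cold rotation before ultracentrifugation and trichloroacetic acid precipitation of the supernatant. The product should still be roughly two-thirds histone.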